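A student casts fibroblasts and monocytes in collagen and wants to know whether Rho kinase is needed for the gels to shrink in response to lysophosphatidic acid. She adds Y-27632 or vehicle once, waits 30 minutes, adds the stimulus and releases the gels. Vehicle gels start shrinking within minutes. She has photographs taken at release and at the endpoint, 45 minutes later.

Final area reflects pulling accumulated between stimulation and scoring, so the inhibitor must cover that interval. When co-cultures take days to start contracting, an initial dose can miss later signaling, and a separate delayed dose is needed. Here, dosing to scoring takes 30 + 45 = 75 minutes, and pulling starts promptly. It follows that one pretreatment is appropriate. Calculate percent contraction as 100 × (release area − final area) / release area, average replicates within donors, and compare drug with paired vehicle. Reduced contraction supports a role for Rho kinase.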